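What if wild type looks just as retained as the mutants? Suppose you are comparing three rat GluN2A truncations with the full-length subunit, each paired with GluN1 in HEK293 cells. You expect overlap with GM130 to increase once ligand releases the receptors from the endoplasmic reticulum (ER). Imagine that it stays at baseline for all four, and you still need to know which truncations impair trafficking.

Look at the cell surface before concluding that release has failed. GluN1/GluN2A can be exported normally while GM130 overlap stays level, because it reaches the HEK293 surface in about an hour without building up detectably in the Golgi. This is not seen uniformly across labs, so confirm it in steps 1 to 3.

1. Check the constructs. Extracellular mNeonGreen and the ARIAD retention module belong on GluN1-1a, which cannot leave the ER unpartnered. Use one part of this to two parts untagged GluN2A, and wait about 24 hours.

2. Release the full-length receptor with 1 µM ligand, sampling at 0, 15, 30 and 60 minutes. Calculate mean receptor intensity in the Golgi mask over that outside, and surface-stain parallel coverslips as in step 4. Treat GluN1/GluN3A identically, expecting Golgi accumulation by roughly half an hour.

3. Read the curves together. Rising surface signal with a flat Golgi ratio and a working control means that colocalization is missing export. A flat control, or no surface arrival, calls for troubleshooting release and staining. Colocalization is usable only when your own receptor's ratio goes up.

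4. Release all four constructs for 60 minutes. Give them seven minutes in 4% paraformaldehyde, omit permeabilization, apply anti-mNeonGreen followed by a secondary in a separate color, and refix.

5. Confirm that surface label is essentially absent from each construct without ligand, and from ligand-treated cells carrying only tagged GluN1-1a.

6. Aim to measure 50 or more cells per condition over independent transfections. Subtract background from each surface value, divide by native mNeonGreen, and normalize to released wild type. Analyze the logarithms with variant and ligand as factors.

7. Add an antibody-uptake assay if a truncation could alter internalization, since the stain reflects net delivery.

Expect a moderate defect to cost about a third of the signal and a severe one to leave about a tenth or less. Classify the truncations from these surface values.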